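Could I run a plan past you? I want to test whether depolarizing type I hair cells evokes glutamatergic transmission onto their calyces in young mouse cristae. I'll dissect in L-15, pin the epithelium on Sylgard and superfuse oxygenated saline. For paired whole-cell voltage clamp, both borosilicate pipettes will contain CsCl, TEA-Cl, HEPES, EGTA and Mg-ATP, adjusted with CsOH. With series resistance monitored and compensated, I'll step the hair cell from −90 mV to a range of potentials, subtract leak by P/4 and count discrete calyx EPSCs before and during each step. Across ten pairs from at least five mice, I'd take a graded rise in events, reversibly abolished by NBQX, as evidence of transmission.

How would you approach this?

The pipette solution is where I would look first, because it does more than improve the clamp. Caesium permeates the low-voltage-activated potassium conductance of type I cells appreciably, so some current may persist despite TEA, and ions accumulating in the narrow cleft could shift the calyx current. That would produce a slow response, however, rather than discrete events that disappear in NBQX. High chloride would make any GABA-A or glycine currents inward at negative potentials, but these are similarly unlikely to pass your test.

Whole-cell dialysis also dilutes hair cell glutamate and introduces EGTA, either of which could weaken release. Already filled vesicles should still support transmission, and EGTA binds too slowly at ordinary concentrations to abolish release close to calcium channels. Rundown could imitate a drug block, but it would not reverse on washout, which you require.

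P/4 subtraction gives me more pause. The type I conductance is partly open near −90 mV, so the subpulses may not sample a linear leak, and the corrected hair cell current could be distorted. That would matter if you were measuring calcium currents. You are counting fast events in a separately clamped cell, where subtraction should not manufacture a graded, NBQX-sensitive rise. Residual series resistance error could likewise shift the voltage dependence without inventing transmission.

As for the preparation, L-15 contains amino acids that might act on receptors, but superfusion replaces it before recording. Sylgard can retain hydrophobic drugs, yet NBQX is fairly polar, and recovery directly checks its removal. Pinning may damage hair bundles, but your voltage steps bypass transduction.

I would go ahead as planned. The remaining risks mostly concern missing sparse release, and I am fairly confident that a graded, reversibly blocked rise in EPSCs would demonstrate glutamatergic transmission under these recording conditions.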